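A plant microscopist naturally assumes that identical software settings make a fair comparison. But automatic outlining can make leaf cells seem smaller and rounder, probably by missing or splitting the big, jigsaw-shaped ones. A mutant with extra lobes then looks normal, and it takes independent tracing to find out.

A plant biochemist may assume that proteins taken up from a pathogen will be in the high-speed pellet, with the small vesicles. Most of the capturable signal is actually in the earlier, slower pellet, probably because it lies in larger compartments. Discard that, and little remains.

Both would report an absence, when their procedure had preferentially removed the thing they sought.

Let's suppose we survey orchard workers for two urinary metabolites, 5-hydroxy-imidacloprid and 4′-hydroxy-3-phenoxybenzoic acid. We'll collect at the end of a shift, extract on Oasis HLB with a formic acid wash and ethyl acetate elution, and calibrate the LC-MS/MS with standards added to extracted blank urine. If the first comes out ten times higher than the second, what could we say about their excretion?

We are comparing two things after a step that need not pass them equally, so the result mixes abundance with survival. The cartridge is our software, the phenolic acid our jigsaw cell, and the extraction waste our slow pellet. Standards added afterwards cannot register the loss. We could announce a tenfold difference between compounds excreted in equal amounts.

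You couldn't deduce the direction from leaves. It is a fact about these materials that HLB, with these solvents, recovers nearly all of the neutral imidacloprid metabolite and around a tenth of the acid, which it may hold too strongly. Bond Elut Plexa roughly reverses that. So a simple switch of method, which helps the microscopist, would only move our error.

Compare both sorbents on pooled urine, with blanks, three spikes before extraction and three after, and calculate each compound's recovery from the area ratio. Choose for the analyte that needs more sensitivity, add the other's own labelled standard before extraction, and then set your spike levels.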